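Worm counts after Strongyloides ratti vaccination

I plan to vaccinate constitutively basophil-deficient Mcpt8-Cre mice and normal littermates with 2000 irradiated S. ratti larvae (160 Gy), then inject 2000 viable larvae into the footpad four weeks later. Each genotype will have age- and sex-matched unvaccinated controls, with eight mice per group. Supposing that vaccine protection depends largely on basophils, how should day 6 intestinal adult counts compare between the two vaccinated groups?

The comparison depends first on whether the deficient mice stay deficient. Helminth exposure stimulates basophil production, so vaccination followed by challenge could conceivably refill the compartment. In constitutive Mcpt8-Cre mice, however, basophils are lost through toxicity from high Cre expression within the lineage itself. Each newly produced basophil meets the same fate, and there is no depleting antibody or drug to wear off. Depletion is roughly 90% or more, and although the few survivors may increase during infection, basophils also expand in the littermates. Masking would require this remnant to supply nearly normal protection, which is unlikely.

A second consideration is that basophils can help limit intestinal worms during a first infection. Deficient mice might therefore carry more adults even if their vaccine response were intact. This could inflate the raw difference between vaccinated groups, but the unvaccinated controls for each genotype account for it. Protection can be expressed as the percentage reduction from each genotype's own baseline.

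Day 6 suits this measurement because it is near the peak of the intestinal burden, before primary expulsion removes most adults. The count captures losses during both larval migration and intestinal establishment, so it measures overall protection without locating where it acts.

If protection depends largely on basophils, vaccinated Mcpt8-Cre mice should have clearly more intestinal adults than vaccinated normal littermates. The littermates should show a large reduction relative to their unvaccinated controls, whereas the deficient mice should remain much closer to theirs, with any remaining reduction reflecting mainly basophil-independent immunity. The design can proceed as planned, with the smaller proportional protection in Mcpt8-Cre mice as the decisive result.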